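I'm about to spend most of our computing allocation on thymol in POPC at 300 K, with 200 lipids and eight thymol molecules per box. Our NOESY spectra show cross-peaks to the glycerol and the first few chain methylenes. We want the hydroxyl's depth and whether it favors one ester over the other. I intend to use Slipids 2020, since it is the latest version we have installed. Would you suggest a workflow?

Begin with the original Slipids instead. The update describes the headgroup and glycerol better, but changes how the chains leave the backbone. Expect around four times the sn-1 order error and two esters at the same depth, exactly where your thymol sits. Neither area per lipid nor overall order error will alert you. Steps 3 and 4 below matter most.

1. Run thymol-free bilayers with both versions. Keep everything else the same, using Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm for both cutoffs. The original tolerates 1.2 nm, but 1.0 nm slightly inflates the area.

2. For each hydrogen, evaluate S = ⟨3cos²θ − 1⟩/2, where θ lies between its C–H bond and the bilayer normal. Take three separate mean absolute deviations from published NMR values, covering headgroup with glycerol, sn-1 and sn-2.

3. Look at C2 and C3 for hydrogens on the same carbon that differ by more than 0.02. The update corrects this splitting at glycerol g1 but creates it artificially in sn-1. Neither version gets the top of sn-2 quite right.

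4. Plot each ester's density and find its mean distance from the center. You want |z(sn-2)| − |z(sn-1)| above zero by more than its block-averaged uncertainty. Overlap warns of wrong backbone conformations, however good the glycerol order looks. Inspect the terminal methyls too, as the update also loses the deeper sn-1 chain end.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to 300 K. Luzzati thickness is the distance between the points where water reaches half its bulk density.

6. Adopt whichever version best represents the segments thymol touches, and state its weakness. That will probably be the original, so interpret your glycerol cross-peaks cautiously.

This advice rests on limited sampling of one lipid at one temperature, and the ester offset is a structural expectation. Whether thymol itself behaves differently is unknown, so reserve enough allocation to repeat the ester-preference runs with both versions.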